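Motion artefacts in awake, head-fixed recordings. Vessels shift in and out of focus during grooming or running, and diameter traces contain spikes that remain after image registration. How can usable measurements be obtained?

Those spikes are most likely axial motion, which 2D registration can't correct, so the best approach is to reject the affected frames and reduce movement in future recordings.

For existing data, flag frames with large registration shifts or poor correlation to a resting reference, and exclude about half a second either side. Measure full width at half maximum averaged along 5 to 10 microns of vessel, then apply a median filter of about 0.3 seconds. Leave long gaps as missing and report the fraction lost per group.

Running also causes real dilation, which builds over a second or more. Artefacts are abrupt and coincide with nearby structures changing focus. For resting diameters, exclude at least 10 seconds after each bout.

For new recordings, work through these in order:

- Check the headplate, cement and clamp. If the window edge moves with the vessels, the fixation is loose.
- If only the brain moves, use a stacked coverslip plug resting gently on the dura, or thinned skull.
- Habituate for five to seven days on a freely moving wheel, and record its speed alongside face video.
- Use frame scans at about 30 Hz, since single lines slip off the vessel.

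If you need measurements during running, use fast piezo stacks spanning 20 to 30 microns or a Bessel focus.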